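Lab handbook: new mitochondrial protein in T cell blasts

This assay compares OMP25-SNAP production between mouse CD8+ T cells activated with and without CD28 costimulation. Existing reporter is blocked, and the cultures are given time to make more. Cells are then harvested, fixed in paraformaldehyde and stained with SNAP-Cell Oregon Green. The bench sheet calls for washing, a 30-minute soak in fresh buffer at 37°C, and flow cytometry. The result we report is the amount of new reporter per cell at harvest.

1. Keep the 30-minute warm soak, because it releases unbound dye and these cells were fixed before staining. A warm rest is a problem in live activated T cells, where mitophagy carries labeled protein to lysosomes and makes fast turnover resemble weak synthesis. Fixed cells cannot carry out mitophagy, so there is no reason to rush them to the cytometer or add a bafilomycin chase.

2. Replace the buffer after the soak. This removes the dye that has diffused out of the cells.

3. Take tag-negative cells and cells blocked just before harvest through the same fixation and staining. Fixation can change background and labeling efficiency, so the samples should be clearly brighter than both controls.

4. Acquire intact single cells with the same settings for both conditions, and subtract the matching tag-negative median from each sample median. This accounts for autofluorescence and nonspecific staining.

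5. Compare the corrected values as usual. They represent reporter made since the block and still present at harvest, which is the quantity this assay asks for.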